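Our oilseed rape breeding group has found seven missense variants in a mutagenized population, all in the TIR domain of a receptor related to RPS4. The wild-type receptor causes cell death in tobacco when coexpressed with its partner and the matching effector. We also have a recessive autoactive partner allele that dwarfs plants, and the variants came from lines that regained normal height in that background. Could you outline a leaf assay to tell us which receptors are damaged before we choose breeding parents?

Plan to test each variant twice, as an isolated TIR fragment and as a complete receptor. Rebuilding only the full pair could lead you to keep a damaged allele, because overexpressed pairs can kill leaf tissue despite defective TIR signaling. Trying more triggers does not reliably expose this.

1. Find a wild-type fragment that consistently kills by itself. The region corresponding to RPS4 residues 1–250, with C-terminal GFP, is a sensible starting point. If no fragment is autoactive, you must rely on full-length tests and genetics.

2. Introduce every substitution into both constructs, making sure that the fragment covers all seven positions.

3. Agroinfiltrate each fragment into Nicotiana tabacum without partner or effector. Place the wild-type fragment and GFP alone on the same leaf, and read the patches at about three days.

4. Coexpress each complete receptor with the autoactive partner, omitting the wild-type partner because it can suppress autoactivity. In separate patches, use the wild-type partner plus effector.

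5. Harvest both formats for immunoblotting while the tissue is intact, to separate poor accumulation from faulty signaling.

6. Classify a normally accumulating variant as impaired whenever either format reproducibly gives less death. Two failures are most convincing, but a failed fragment counts even beside an active complete receptor. Only variants that pass both tests are candidates for intact function.

7. Cross those candidates, and lines whose assays disagree, to a partner knockout and to a knockout of both genes. Dwarfed, defense-expressing offspring from the first cross and healthy offspring from the second show that the receptor mutation restored growth. Account for additional gene copies when choosing these testers.

Experience with this approach is narrow, and your fragment might be sensitive to changes that the crop tolerates. Include a known neutral variant if you have one, and let the crosses settle doubtful parents.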